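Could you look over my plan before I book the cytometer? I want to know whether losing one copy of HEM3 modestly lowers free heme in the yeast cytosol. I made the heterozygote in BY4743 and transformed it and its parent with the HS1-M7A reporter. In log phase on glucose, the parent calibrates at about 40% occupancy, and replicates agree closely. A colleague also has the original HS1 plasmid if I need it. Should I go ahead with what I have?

Yes, go ahead with M7A. It becomes a poor reporter of decreases in strains with functional Hap1, such as W303, where free heme is low and the sensor usually starts nearly empty. Your BY4743 descends from S288C and carries its transposon-damaged HAP1 allele, so 40% is an ordinary baseline with room to fall. HS1 would be nearly saturated and could hide a modest drop. Measure the eGFP/mKATE2 ratio R in each strain, with heme-depleted cells as empty and permeabilized, hemin-saturated cells as full. Then compare occupancies, calculated as (R − R_empty)/(R_full − R_empty).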